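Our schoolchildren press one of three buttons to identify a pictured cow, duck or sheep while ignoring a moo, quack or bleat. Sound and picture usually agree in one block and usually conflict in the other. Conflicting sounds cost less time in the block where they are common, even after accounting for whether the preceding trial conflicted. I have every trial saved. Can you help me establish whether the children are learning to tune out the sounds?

Hearing a moo can bring back the button pressed at the last moo, even several trials ago. That especially favours agreeing trials in your mostly agreeing block, and preceding-trial adjustment misses it.

Before removing anything, trace each sound to its latest occurrence for that child and block. Score +0.5 if the button pressed then is correct now, and −0.5 otherwise. Add this score to your multilevel congruency-by-block model, keeping the trials identical.

If the interaction vanishes, one remembered episode is explanation enough. Other researchers' findings are inconsistent, so let this comparison decide for your children.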